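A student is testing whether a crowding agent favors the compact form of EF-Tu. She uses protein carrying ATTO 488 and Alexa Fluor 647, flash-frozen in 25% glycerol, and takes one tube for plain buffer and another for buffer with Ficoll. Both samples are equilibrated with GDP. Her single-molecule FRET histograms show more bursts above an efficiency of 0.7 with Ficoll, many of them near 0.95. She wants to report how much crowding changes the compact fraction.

**What would a hasty report get wrong?** It would credit Ficoll with an increase that storage might explain. Freezing and thawing labeled EF-Tu can create a population at E = 0.9–1 in one tube yet spare another.

**What should she do?** She should label new protein, never freeze it, and promptly measure both conditions from that batch. Trimming the high bursts would also remove genuinely compact molecules.

**Can she use her remaining tubes?** They are backups. Each needs a GDP measurement in plain buffer, with its fraction above 0.9 matching never-frozen protein within the variation of fresh replicates.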